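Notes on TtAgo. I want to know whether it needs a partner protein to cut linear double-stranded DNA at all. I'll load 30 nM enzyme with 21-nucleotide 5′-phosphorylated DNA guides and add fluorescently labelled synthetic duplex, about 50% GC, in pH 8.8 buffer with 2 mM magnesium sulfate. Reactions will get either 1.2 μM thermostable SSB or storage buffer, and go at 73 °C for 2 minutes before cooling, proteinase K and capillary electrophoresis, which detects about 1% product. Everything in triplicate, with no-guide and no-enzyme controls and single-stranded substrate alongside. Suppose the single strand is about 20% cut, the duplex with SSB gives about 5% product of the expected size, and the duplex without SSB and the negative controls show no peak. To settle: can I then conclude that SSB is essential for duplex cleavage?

The obvious reading is that SSB is essential, since duplex product appears only when it is present, and the controls show that the enzyme is active and guide-dependent.

The trouble is how little room there is between 5% product and a detection limit of 1%. A missing peak means only that the unaided reaction is at least roughly five times slower. If SSB gave a tenfold boost, the reaction without it would yield about 0.5% and look blank. Two minutes is also very short, as even the single strand is only 20% cut. A duplex of 50% GC can open transiently at 73 °C, especially at its ends, so slow unaided cleavage is quite plausible.

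I should run a time course to an hour or two, with more loaded enzyme and the same controls, until the SSB reaction approaches its plateau. Any correctly sized, guide-dependent product without SSB would rule out an absolute requirement. The two-minute result supports stimulation by roughly fivefold or more, but cannot establish that SSB is essential.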